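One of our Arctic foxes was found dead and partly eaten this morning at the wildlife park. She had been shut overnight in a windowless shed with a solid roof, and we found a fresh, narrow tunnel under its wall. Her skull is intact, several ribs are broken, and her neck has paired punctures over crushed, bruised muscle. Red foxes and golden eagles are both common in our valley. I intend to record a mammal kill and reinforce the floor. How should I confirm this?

Your reading is sound. Where eagles can reach a fox, an eaten carcass can mislead, because they may consume the killing wounds, sever ribs and leave the skull whole. Feathers in the fox's mouth may then be the only clue. Your fox, however, was shut in a roofed, windowless shed breached only by a narrow tunnel, so an eagle had no access. A routine examination for a mammalian attacker will do.

Photograph the carcass and swab the bite margins for predator DNA before handling it further. Skin the head and neck and confirm that hemorrhage surrounds the punctures, which shows that she was bitten alive. Measure the spacing of the paired canine marks and compare it with that of local carnivores, treating it as a guide to size. Collect hair from the tunnel, and photograph any tracks beside a scale.

If the bites bled, record mammalian predation, naming the species only if DNA or the other traces support it. Go ahead with the floor, and block the tunnel before housing another animal there.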